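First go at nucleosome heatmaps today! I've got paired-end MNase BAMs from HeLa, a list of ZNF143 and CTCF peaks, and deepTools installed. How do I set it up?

Make a track of nucleosome centres, then plot it around your sites. With indexed, filtered BAMs, run:

`bamCoverage -b hela.bam -o nuc.bw --MNase --binSize 1 --normalizeUsing CPM -p 8`

`computeMatrix reference-point --referencePoint center -S nuc.bw -R ctcf.bed znf143.bed -a 1000 -b 1000 --binSize 10 --missingDataAsZero -o nuc.gz`

`plotHeatmap -m nuc.gz -o nuc.png --sortRegions keep`

The MNase option keeps the centres of 130–200 bp fragments. Beforehand, check that genome builds and chromosome names match, and sort each BED by peak strength. Summits will do today, but centring on motifs found with FIMO, with strand in column six, gives sharper arrays.

CTCF is your positive control, so expect a central gap flanked by nucleosomes roughly every 185 bp. In light, unfixed digests, bound CTCF or fragile nucleosomes may fill that gap. This varies between protocols, so if you see it, try 162–188 bp fragments and check the centre against H3 ChIP. Split ZNF143 into promoter and distal sites, since promoters bring their own pattern. If rows look speckled, add `--smoothLength 30` to bamCoverage.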